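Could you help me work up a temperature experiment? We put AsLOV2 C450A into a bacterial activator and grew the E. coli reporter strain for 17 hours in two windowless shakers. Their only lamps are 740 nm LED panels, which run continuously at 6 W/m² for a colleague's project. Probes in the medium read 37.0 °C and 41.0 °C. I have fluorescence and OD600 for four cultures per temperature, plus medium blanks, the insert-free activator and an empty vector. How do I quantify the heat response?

You can use the ordinary comparison between temperatures. I checked the lamps first, because hours of modest blue light, around 460 nm, can switch off a C450A hybrid and make a good thermal switch look weak. That requires the flavin to absorb the light. Your panels emit at 740 nm, well beyond its absorption, so these cultures were effectively in darkness as far as the domain is concerned. Your probe readings also already include any warming from the panels.

Here is how I would proceed.

1. Subtract the medium blank from each fluorescence and OD600 reading, and confirm that the readings lie within the instrument's linear range.
2. Divide fluorescence by OD600 for each culture, since growth may differ between the two temperatures.
3. Average the four normalized values at each temperature. Fold repression is the 37 °C mean divided by the 41 °C mean. Plot the individual cultures too, so that readers can see the spread.
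4. Calculate the same ratio for the insert-free activator. If its output stays high, with a ratio near one, the hybrid's response can be assigned to the insertion. If it also drops, report both ratios, because some of the effect is nonspecific.
5. Compare the hybrid with the empty vector. A good switch sits well above that background at 37 °C and approaches it at 41 °C. If the warm cultures are indistinguishable from background, say that the assay limits the fold change you can resolve.

Repression of around tenfold would be unsurprising for this kind of hybrid, although it varies with the construct. Give the lamp wavelength and measured temperatures in your methods, and report the ratio as the heat response. The data you already have are suitable, and there is no reason to regrow the cultures in foil.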